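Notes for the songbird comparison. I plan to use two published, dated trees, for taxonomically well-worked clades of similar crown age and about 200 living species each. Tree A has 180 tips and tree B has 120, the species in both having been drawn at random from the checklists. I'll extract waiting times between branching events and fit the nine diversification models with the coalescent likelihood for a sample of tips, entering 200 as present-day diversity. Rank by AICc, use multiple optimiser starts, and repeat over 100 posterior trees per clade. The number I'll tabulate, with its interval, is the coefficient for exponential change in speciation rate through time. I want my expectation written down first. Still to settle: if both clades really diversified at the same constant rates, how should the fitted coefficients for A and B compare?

Constant rates mean a true coefficient of zero in both clades. The obvious difference is sampling, at 90% for A and 60% for B. Missing species mostly remove recent nodes, so B's lineage plot will flatten more towards the present. Could that appear as declining speciation?

It would if I treated 120 tips as the whole clade, or if the tips had been chosen to represent deep lineages. Neither applies. The likelihood describes a random sample from a stated total, the species were drawn at random, and 200 is a reliable total for these well-worked groups. B's shortage of young nodes is therefore already expected by the model. Any small bias from the coalescent approximation should be largely shared, given similar ages and richness.

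Fewer tips do cost precision. Scaling by node count suggests an interval roughly 20–25% wider for B.

I expect both coefficients to lie near zero and agree within estimation error, with B somewhat less precise and no systematic extra slowdown in B.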